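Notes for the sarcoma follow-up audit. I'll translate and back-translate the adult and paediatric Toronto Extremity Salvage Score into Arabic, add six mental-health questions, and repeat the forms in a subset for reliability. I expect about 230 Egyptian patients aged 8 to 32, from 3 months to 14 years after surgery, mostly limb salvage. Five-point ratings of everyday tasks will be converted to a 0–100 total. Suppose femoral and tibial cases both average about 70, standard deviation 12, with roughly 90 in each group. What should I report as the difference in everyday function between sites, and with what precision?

The score was developed in Canadian limb-salvage patients, mainly adults, and relies on its tasks being both relevant and difficult enough to separate people. Young, long-term survivors could find them too easy, making two sites look alike because both sit at the maximum. Your figures argue against that. A mean of 70 is 2.5 standard deviations below 100, which would put roughly 1% at the ceiling if the distribution is near normal, and the floor is further away still. It would take something like 15% or more at a limit to cause serious concern, so simply report the observed percentages.

The score also assumes that respondents actually do the listed tasks. Egyptian children and young adults may skip items such as driving or gardening, and may place more weight on kneeling or floor sitting. However, the paediatric form and scoring only applicable items deal with much of this, and both groups receive the same translations. To create a 3-point distortion, even a 10-point offset between forms would require the share of children to differ by 30 percentage points between sites. That is unlikely for tumours with such similar age distributions, and adjusting for form and time since surgery will check it.

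Finally, the total is meant to measure physical function, so score your six mental-health questions separately. Including them would change what the difference means, but your total of everyday tasks avoids this.

Report a femoral-minus-tibial difference of about 0 points, with a 95% confidence interval of roughly −3.5 to +3.5, centred on the exact difference you observe. The standard error is 12 × √(2/90), or about 1.8, and ordinary measurement noise is already included in that standard deviation. Average self-reported everyday function is therefore similar between sites in these followed-up patients, and a difference as large as 5 points is unlikely.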